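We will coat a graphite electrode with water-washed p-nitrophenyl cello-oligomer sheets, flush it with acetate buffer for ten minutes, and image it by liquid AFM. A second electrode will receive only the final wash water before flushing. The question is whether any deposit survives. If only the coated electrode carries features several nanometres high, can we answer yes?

This resembles a risky experiment, because a support may reshape or sort the assemblies being examined. These sheets look rigid on mica, yet soft, round and poorly tracked on graphite, at almost the same height. Measuring their outlines therefore calls for mica, with overnight drying, rinsing and rehydration.

That difference misleads only when a conclusion depends on form. Yours depends on presence, and a rounded deposit is still a deposit. You can answer yes, and graphite is the right support because it is the surface in question. Proceed as drafted:

1. Treat and flush both electrodes on the same schedule.
2. Scan several fields on each in buffer, at low force.
3. Report whether material remains on the coated graphite relative to the blank.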